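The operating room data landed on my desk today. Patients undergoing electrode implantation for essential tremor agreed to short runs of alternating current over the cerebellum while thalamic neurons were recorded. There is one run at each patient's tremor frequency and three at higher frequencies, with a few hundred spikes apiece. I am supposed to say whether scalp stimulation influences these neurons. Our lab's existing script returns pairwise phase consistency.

What would a zero from that script mean? It averages cos(θj − θk) over spike pairs. If a neuron fires equally at two opposite phases, pairs within a peak give +1 and pairs across peaks give −1. I could report no effect for a tightly entrained cell. Cerebellar folding makes this plausible, although I do not know how well the rat pattern carries over to people.

So every run needs a histogram and a second pass with all phases doubled. For thresholds, I will use the related quantities PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|, and rest my verdict on the greater one. With N = 400, the conservative 4.2/√N rule gives 0.21. Passing with PLV2 on top earns the label bimodal.

Tremor cells burst, so I cannot assume independent spikes. I will estimate chance from false periods unrelated to the stimulus or its harmonics, allowing for four tests per cell.

Finally, missed spikes at both current extremes could carve two peaks out of steady firing. I will remove a running cycle-averaged artifact template and inspect waveforms by phase.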